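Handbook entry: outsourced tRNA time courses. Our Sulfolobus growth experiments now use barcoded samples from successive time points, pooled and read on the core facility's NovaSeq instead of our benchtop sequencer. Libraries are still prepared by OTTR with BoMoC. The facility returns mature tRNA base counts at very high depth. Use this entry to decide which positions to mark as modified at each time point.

1. Group positions by reference base. Changing sequencers leaves the library's errors intact, and unmodified G and C often top 5% mismatch.
2. Test sites against their group's 75th-percentile rate, requiring Benjamini–Hochberg adjusted p < 0.05. This only screens them, since great depth makes noisy sites significant too.
3. For high confidence, also demand **over 10% at G/C or over 5% at A/U**. A flat 5% admits background.
4. Label other significant sites moderate-confidence, because some are real.
5. Plot each base's background, and raise these empirical thresholds if much of it crosses them.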